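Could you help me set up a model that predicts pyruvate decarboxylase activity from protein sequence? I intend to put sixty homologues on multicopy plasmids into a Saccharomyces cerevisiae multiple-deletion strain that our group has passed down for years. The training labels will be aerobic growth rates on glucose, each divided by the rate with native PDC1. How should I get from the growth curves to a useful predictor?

Your only reference, PDC1, sits in the same handed-down strain as every candidate. Such a strain can give nearly identical slow growth for enzymes about 30-fold apart in activity. Your functional homologues would then all score near one, and the model could learn little beyond which genes work.

Before collecting labels, run replicate curves in your glucose medium for the wild-type parent and for the host with empty vector, PDC1 or a known feeble but active enzyme. You want PDC1 well ahead of the feeble enzyme and at most of the parent's rate, say 70%. If the separation is doubtful, verify the order by activity assays. If there is none, drop the growth labels and use extract activities.

Should you need growth for throughput, and PDC1 falls far short of the parent, recreate the deletions with Cas9 in a healthy background and rerun the controls. Starting afresh has restored separation in practice, possibly helped by other strain differences.

Even then, growth only roughly reflects activity, so validate your predictor against directly assayed homologues withheld from training.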